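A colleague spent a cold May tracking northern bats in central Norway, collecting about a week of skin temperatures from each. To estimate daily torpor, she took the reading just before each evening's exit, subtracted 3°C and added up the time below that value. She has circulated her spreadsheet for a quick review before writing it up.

The calculation assumes that a departing bat has warm skin. At cold sites, readings can remain low for days, right through departure, so these thresholds may miss much of the torpor. Switching to the mode risks the same error.

She should recalculate each threshold as the 80th percentile of that bat's entire record minus 3°C. Because this is only a working rule, she must inspect every trace to see that the percentile lands in a real warm spell. Where it does not, her estimate is only a minimum.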